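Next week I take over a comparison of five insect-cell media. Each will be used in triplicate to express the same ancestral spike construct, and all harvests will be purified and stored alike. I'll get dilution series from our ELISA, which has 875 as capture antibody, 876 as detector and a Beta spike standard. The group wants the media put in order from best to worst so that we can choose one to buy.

The Beta standard makes me pause, because this pair reads ancestral spike about fourfold low against it, even though each antibody binds both well. That matters when someone compares ancestral yield with Beta yield or needs a true mass to plan production. Those jobs call for an independently quantified standard of each variant, prepared like the samples.

My job is to rank samples of a single variant, all prepared and stored the same way. Whatever causes the low response, the factor applies to all fifteen. Multiplying every result by the same positive number cannot change their order. An ancestral standard would change the scale on my graph and leave me choosing the same medium, so I'll use the assay as it stands.

1. I'll keep harvest, purification and storage uniform as planned, and thaw the samples together. I'll record each culture volume and final pool volume.
2. I'll run each sample as a duplicate dilution series, with blanks and the usual Beta curve. If I need three plates, each will carry one culture from every medium.
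3. I'll interpolate the wells that fall within the working range and multiply by their dilution factors. Any sample entirely outside that range gets rerun at a more suitable dilution.
4. I'll multiply each concentration by its pool volume and divide by its culture volume, so that a smaller, more concentrated pool gets no advantage.
5. I'll average the three cultures for each medium and plot the individual values beside the mean. The axis will say that these are Beta-equivalent assay units per liter of culture.
6. I'll put the media in order and recommend the highest. If the top two are too close to separate given the spread among cultures, I'll recommend the cheaper one.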